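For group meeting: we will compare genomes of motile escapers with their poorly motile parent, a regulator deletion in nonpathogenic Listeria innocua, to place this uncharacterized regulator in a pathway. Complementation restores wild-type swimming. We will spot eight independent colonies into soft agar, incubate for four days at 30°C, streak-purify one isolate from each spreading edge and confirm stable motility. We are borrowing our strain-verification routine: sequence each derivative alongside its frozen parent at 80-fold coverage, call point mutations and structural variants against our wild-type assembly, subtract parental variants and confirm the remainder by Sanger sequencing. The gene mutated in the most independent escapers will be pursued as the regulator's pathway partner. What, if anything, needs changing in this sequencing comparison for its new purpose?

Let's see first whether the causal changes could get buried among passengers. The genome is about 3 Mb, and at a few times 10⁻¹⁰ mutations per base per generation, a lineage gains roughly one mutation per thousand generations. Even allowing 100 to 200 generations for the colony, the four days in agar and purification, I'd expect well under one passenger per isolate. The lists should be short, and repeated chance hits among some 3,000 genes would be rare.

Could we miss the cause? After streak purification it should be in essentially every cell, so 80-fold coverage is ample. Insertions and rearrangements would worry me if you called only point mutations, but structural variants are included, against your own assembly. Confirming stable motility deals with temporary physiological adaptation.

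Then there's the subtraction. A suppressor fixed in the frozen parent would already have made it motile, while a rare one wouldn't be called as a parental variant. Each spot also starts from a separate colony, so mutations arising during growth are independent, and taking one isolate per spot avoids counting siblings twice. But the frozen parent has never raced through agar, so I need to ask what we'd find at the edge if the regulator weren't missing at all. Any cell that spreads faster gets to fresh medium first, and its descendants are the ones we pick. Such mutations would be new, independent and recurrent, so they'd pass every filter you have. They could even outscore the real suppressors, if those are divided among several genes.

I couldn't tell from mutation rates alone whether this matters in so short a run. The answer is empirical, and the record is sparse: a few days in soft agar can select flagellar motor changes in Listeria that already swims normally, and one escaper can carry such a change alongside its likely suppressor.

So I'd add about four independent wild-type spots, give them the same four days at 30°C, and sequence one purified edge isolate from each, subtracting the variants in their own starting stock. A gene that turns up in both backgrounds is probably about the plate, however often it's hit. I'd sort what remains by pathway, counting single hits in related genes together, and take the best-supported group forward as your candidate partners.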